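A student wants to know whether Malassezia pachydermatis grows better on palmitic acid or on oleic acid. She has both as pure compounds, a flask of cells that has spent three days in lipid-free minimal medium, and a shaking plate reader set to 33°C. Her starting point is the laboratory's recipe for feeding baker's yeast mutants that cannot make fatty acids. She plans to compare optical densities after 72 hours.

Growth can draw on leftover lipid, the dissolving detergent, or the added acid. Starvation depletes the first, which may explain weak growth in older Brij-58 protocols. To isolate the third, the detergent must permit growth without feeding cells.

Brij-58 permits growth of baker's yeast mutants, but starved M. pachydermatis and M. furfur fail in it even with 1 mM of either acid. Tergitol NP-40 meets both conditions. Therefore, supply each acid at 1 mM in 1% Tergitol, and compare blank-corrected readings against Tergitol alone. The Brij evidence is thinner for M. pachydermatis, so check both carriers with and without palmitic acid.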